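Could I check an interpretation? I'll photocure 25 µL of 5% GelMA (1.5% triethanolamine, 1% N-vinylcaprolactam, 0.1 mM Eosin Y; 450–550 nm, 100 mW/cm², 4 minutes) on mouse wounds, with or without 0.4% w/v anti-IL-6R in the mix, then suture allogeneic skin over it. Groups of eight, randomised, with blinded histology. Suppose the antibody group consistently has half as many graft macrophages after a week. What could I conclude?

My first question is whether the two gels differ in anything besides drug content, since added protein might disturb curing. At 0.4%, the antibody is 4 mg/mL, or about 27 µM, against 50 mg/mL GelMA. I estimate roughly 10 mM methacryloyl groups, alongside 70 mM vinylcaprolactam and 100 mM triethanolamine. Even allowing several dozen oxidisable residues per antibody, I get only 1 to 2 mM of competitors, far below the triethanolamine. IgG absorbs essentially no light at these wavelengths, and 24 J/cm² is a generous exposure for so thin a layer. Halving macrophage numbers through mechanics would probably take a substantial stiffness change, and I would expect a small one.

Next I wonder whether enough active antibody reaches the tissue for long enough. Each gel holds 100 µg, about 0.7 nmol. Curing may damage or tether some, but even a tenth surviving gives micromolar starting concentrations against roughly nanomolar binding. Free IgG should leave a layer a few hundred micrometres thick over hours to days, and then persist in the mouse for days, long enough to affect a one-week count. The full dose is about 4 to 5 mg/kg, though, so it could also act systemically.

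Finally, I consider Fc effects or contaminating endotoxin. Endotoxin would more likely recruit macrophages, and I would not expect this much irrelevant IgG to halve them. An isotype-loaded gel would confirm that specificity.

I would therefore conclude that including anti-IL-6R in the gel reduces graft macrophage accumulation at one week, most likely through IL-6 receptor blockade, with altered gel mechanics an unlikely explanation. The result would not by itself show that the action is purely local, distinguish reduced recruitment from reduced survival or proliferation, or establish that the grafts last longer.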